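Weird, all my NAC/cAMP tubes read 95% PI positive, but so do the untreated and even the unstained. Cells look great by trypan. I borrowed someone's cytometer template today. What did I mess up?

Most likely the borrowed template's PI voltage or gate is wrong for your cells. An unstained tube contains no PI, so ordinary autofluorescence is being counted as positive. Your trypan result suggests the cells are fine, and today's data may only need regating.

Check these in order:

1. Look at the unstained histogram. If there is one peak sitting inside the positive gate, move the gate above it. If the peak is far up the axis, lower the voltage until it sits near the bottom but remains on scale. Aim for under 1% positive.

2. Turn off the inherited compensation. A matrix made for another panel can distort your signal, and PI alone needs none. If you have other colors, recalculate it from your own single stains.

3. Confirm the detector, since the axis label may be left over too. PI is usually read around 585/42 or 610/20, with 488 or 561 nm excitation.

4. Display all events on forward and side scatter. Settings for another cell type may put your cells off scale and leave you analyzing debris. Adjust the scatter voltages and threshold, then redraw the gate to include shrunken, dying cells.

To confirm the fix, heat an aliquot at 65°C for 10 minutes, cool it, mix it equally with live cells and add PI at about 1 µg/mL. You should see two well-separated peaks, with your gate between them. Run a fresh unstained aliquot too, after a rinse. If it is much dimmer than the original at identical settings, the original probably received PI, so remake your buffer and check that it contains no fixative or detergent.

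You can rescue the existing files if the live and dead peaks are distinguishable. If everything is piled against the top of the axis, rerun the samples, because voltage cannot be changed after acquisition. Keep leftover cells on ice meanwhile, and save the corrected settings as your own template.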